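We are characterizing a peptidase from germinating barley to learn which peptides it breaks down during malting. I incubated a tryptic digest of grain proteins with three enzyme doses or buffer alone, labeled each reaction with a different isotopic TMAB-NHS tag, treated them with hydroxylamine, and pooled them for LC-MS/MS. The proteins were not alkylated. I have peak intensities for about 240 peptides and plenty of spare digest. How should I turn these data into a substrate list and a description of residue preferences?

First decide which peptides can report cleavage reliably. Impurities in TMAB-NHS reagents can iodinate Tyr and His and cyanylate Cys, draining the peak you measure. Each tag is prepared separately, so the fraction lost, f, can differ by channel:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Simply ranking intensity drops can therefore create false substrates, while losses in the buffer channel can hide real ones. Hydroxylamine does not reverse iodination, and normalization cannot repair losses confined to certain residues.

1. Search with TMAB on N-termini and Lys, allowing nontryptic C-termini. Include variable Met oxidation, monoiodination (+125.897 Da) and diiodination (+251.793 Da) of Tyr and His, and Cys cyanylation (+24.995 Da).

2. Accept identifications when tag counts match free amines, charges fit the sequence, and most major fragments are b or y ions.

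3. Remove every peptide containing Cys, Tyr or His from quantification. This step matters most. Unmodified forms must go too, because they are the ones depleted, and their side products may go undetected. Expect to lose about half your list.

4. For the rest, calculate cleavage as 1 − enzyme intensity / control intensity. At the top dose, call at least 60% a good substrate and 20–60% a weak one, provided the dose trend is consistent. Analyze rising products separately.

5. Repeat with the tags reassigned. Cleavage follows the dose, whereas artifacts follow the tag.

6. Label identical untreated aliquots with all four tags, and compare the ratio scatter of excluded and retained peptides. Not every batch is known to be affected, but relax the exclusion only if the channels are equal and side products are negligible.

Report the barley enzyme's preferences for Cys, Tyr and His as untested. If they matter for malting, examine them with synthetic substrates or label-free measurements.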